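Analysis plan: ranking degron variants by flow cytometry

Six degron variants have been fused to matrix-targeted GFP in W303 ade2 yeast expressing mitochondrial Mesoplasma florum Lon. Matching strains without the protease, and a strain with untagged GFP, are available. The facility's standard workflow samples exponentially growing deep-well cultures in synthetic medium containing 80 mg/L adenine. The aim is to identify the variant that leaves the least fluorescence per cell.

Sampling. Variants will be ranked only after adenine withdrawal. In this background, degradation becomes detectable when adenine is limiting and growth slows, so the standard workflow would mainly rank differences in reporter expression.

Cultures will reach OD600 1.2–1.5 in synthetic medium with 50 mg/L adenine. After a baseline reading, cells will be washed and resuspended near OD600 3 in medium with 1% glucose and 0–2 mg/L adenine. Readings will be hourly, with loss expected from 2–3 hours and the primary endpoint at 4 hours.

Calculation. After subtraction of autofluorescence from equally treated GFP-free cells, fractional loss will be 1 − (median GFP with protease ÷ median GFP without protease), using the same variant and time point. Baseline will not serve as the denominator, because untagged mitochondrial GFP brightens during induction. Degron-free and high-adenine controls will run in parallel.

Validity. No variant will be called inactive from a culture still growing exponentially. Reddening will be recorded as a sign of adenine depletion. Since the adenine requirement is known chiefly from microscopy, selected wells will also be imaged.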